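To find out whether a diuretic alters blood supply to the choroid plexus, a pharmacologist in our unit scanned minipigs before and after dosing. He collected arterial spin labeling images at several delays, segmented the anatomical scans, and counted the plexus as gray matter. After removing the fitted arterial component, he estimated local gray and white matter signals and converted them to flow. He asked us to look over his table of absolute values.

Ventricular fluid carries a difference signal of its own, because labeled water enters it and relaxes slowly, with a T1 near 4.3 s. His model has nowhere to put that signal except the neighboring tissue. For a structure bathed in fluid, the excess can be around 30%, even with ordinary timing.

The table should be recalculated with three compartments. For each delay and each 5×5 in-plane window, he should build a 25-by-3 matrix P of gray, white and fluid fractions and solve ΔM = P·m by least squares. He should then fit his kinetic model to the gray coefficient in a region spanning the plexus and the fluid beside it.

A change in the fluid coefficient after dosing would not demonstrate altered water exchange. Arterial signal survives subtraction and collects in that coefficient, often showing as an early peak that fades quickly.

The size of the bias is uncertain in pigs, since the estimate comes from sparse human data. Plotting the relative difference between old and new fits by delay will show how much the choice matters here.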